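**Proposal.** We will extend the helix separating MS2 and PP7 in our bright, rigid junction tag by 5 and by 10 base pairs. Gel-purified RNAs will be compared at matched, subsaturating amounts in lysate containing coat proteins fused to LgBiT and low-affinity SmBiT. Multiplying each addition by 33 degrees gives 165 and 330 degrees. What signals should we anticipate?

**Review.** Spontaneous assembly of the luciferase could obscure the comparison, but low-affinity SmBiT limits that background. The prediction rests on converting a length into an angle, which works only if the unit counted is one helical step. When people count the nucleotides of a self-pairing insert, they count each step twice and can rank their tags backwards.

Your additions are already in base pairs, the unit to which 33 degrees applies, so the calculation stands. Five pairs give about half a turn and should read near background, probably because the reporter halves face apart. Ten approach a full turn and should restore some signal, reduced by roughly 2.8 nm of extra separation. Proceed with the angles as written.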